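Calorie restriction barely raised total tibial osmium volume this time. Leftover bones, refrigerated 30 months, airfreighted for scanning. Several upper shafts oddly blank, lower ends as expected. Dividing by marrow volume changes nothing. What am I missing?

My best bet is that those upper shafts have ruptured and lost marrow, so don't conclude that restriction failed. Restriction mainly adds fat proximally, while the distal tibia is already nearly full and stains normally despite a rupture. Dividing by marrow volume cannot help, because the emptied cavity still counts.

Open every bone's unthresholded slices, blind to group, with contrast set to show the faint cortex, and consider these causes:

1. The cortex ruptured. Look for a split wall, rather than a narrow vascular canal, with missing or escaping marrow. Long storage and flying are suspected causes, neither proven.

2. The lipid was lost or degraded. Formalin doesn't fix triglyceride, and over 30 months it can leak or oxidise, losing the double bonds that osmium needs. Densely packed distal fat may still exceed threshold. Expect fluid-grey marrow that restaining won't rescue.

3. Gas kept the stain out. Drying in storage or pressure changes in flight could leave pockets, which look black, like outside air. Check any scans taken before staining, and whether the bones stayed submerged. Rehydrate in PBS under gentle vacuum, then restain, trying one bone first since low pressure might promote rupture. If staining preceded the flight, shipping cannot have blocked it.

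4. Osmium penetrated poorly. A bright rim around an unstained core suggests this. Confirm complete decalcification, cut the shaft outside your measurement region, and restain for 48 hours in fresh solution.

5. The analysis missed it. If bright droplets are visible, correct the contours or threshold and rerun every bone.

6. The response really was small. The shaft is normally fat-poor, especially in young C57BL/6 mice, so blanks mainly in intact controls may be normal. Check age, sex and weight loss against the earlier cohort.

Next, analyse the regions above and below the tibiofibular junction separately. Tally ruptures and compare ruptured with intact bones within each sex and diet. Use only intact bones for proximal and total fat, keeping undamaged distal values if they agree. A group with no intact bones gives only lower bounds.

Section two blank bones and two good ones after any restaining. Missing marrow or plentiful adipocyte outlines without osmium indicate an artefact, whereas intact, cellular marrow indicates little fat.

If only the lipid has gone, fall back on adipocyte counts in paraffin sections, with perilipin staining if it still works. Next time, stain within weeks, scan before shipping if possible, and ship in completely filled tubes.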